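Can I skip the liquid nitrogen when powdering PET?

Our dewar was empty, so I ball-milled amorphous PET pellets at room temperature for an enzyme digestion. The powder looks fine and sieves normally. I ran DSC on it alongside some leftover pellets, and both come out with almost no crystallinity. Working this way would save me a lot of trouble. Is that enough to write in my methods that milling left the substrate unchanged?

The uncooled mill is what catches my eye. Frictional heat is the likely reason grinding can convert mobile amorphous PET (MAF) into rigid amorphous PET (RAF), which resists enzymes more. Your crystallinity figure cannot tell them apart.

Look at how tall the glass-transition step is, because RAF adds nothing to it. On calibrated first-heating scans, ideally in triplicate, project the lower and upper baselines to the midpoint. Their distance in W/g, divided by your ramp in K/s, is ΔCp. If nearby peaks intrude, run a modulated scan and read the reversing signal. Then MAF = ΔCp/(0.405 J/(g·K)), and RAF = 1 − MAF − crystallinity, with everything expressed as fractions.

Write "unchanged" only if powder and pellets agree on all three. If MAF has given way to RAF by more than your uncertainty, start again with pre-frozen pellets kept cold.

Skipping the cooling might cost about half your conversion, though the evidence is slim and particle size may play a part. You can find out by digesting warm-milled and cold-milled powders of the same sieve cut.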